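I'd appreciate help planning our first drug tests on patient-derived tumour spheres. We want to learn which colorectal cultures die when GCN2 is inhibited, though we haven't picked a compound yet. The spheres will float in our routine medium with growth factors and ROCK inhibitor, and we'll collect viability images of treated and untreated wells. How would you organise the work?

Build the first experiment around your ROCK inhibitor. The usual one, Y-27632, abolishes the core death caused by the GCN2 inhibitor TAP20 in floating patient colon spheres, so routine medium alone could miss a response. That killing isn't established for other GCN2 inhibitors, and results vary between labs, so check each compound and culture.

Form spheres with and without the supplement, then split each set between drug and vehicle. Stain live and dead cells and judge the cores against vehicle in the same medium. Compare the controls for survival, growth and compaction, because a culture stalled by withdrawal can also fail to respond.

Leave nutrients alone initially. Glutamine restriction is exploratory, since GCN2 inhibition can either kill or protect starved cells. If nothing dies in either medium, check TP53, verify blockade of starvation-induced ATF4 in monolayers, and include unsupplemented LoVo spheroids.

Keep your routine medium where killing is similar. Report both conditions where it appears only without the supplement, and mark negatives as undetermined wherever unsupplemented controls fail.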